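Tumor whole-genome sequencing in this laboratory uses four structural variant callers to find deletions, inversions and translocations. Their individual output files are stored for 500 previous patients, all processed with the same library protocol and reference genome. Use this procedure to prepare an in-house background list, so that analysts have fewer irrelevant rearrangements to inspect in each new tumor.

The usual approach merges all calls and excludes frequent events. However, one caller that often misfires at a locus can put it on the exclusion list, erasing a real rearrangement that several callers detect there later.

1. Match events by type, orientation and breakpoint position, retaining caller names, because the later steps depend on who reported what.
2. Require agreement within each sample, past or new, before counting. Start with two callers, since unanimity loses true events.
3. Divide the patients with an agreed call by all patients analyzed. No lone caller can inflate this fraction.
4. Exclude events above a cutoff comfortably beyond your commonest driver's prevalence. Exempt agreed, known pathogenic events to protect sensitivity.
5. Tabulate each caller's frequencies too. Discount a vote where that caller alone reports the event often, and inspect frequent agreements for shared errors.
6. Review event classes that few callers detect separately, because they cannot collect enough votes.
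7. Test confirmed cases, omitting each from the background list, since this design is inferred and needs local validation.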